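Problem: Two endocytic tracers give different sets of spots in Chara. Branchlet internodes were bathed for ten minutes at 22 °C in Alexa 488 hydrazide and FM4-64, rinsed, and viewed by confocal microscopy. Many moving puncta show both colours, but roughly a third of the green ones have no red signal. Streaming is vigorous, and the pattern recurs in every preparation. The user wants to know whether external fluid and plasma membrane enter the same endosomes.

Probable cause: The wall holds back dyes according to their size and charge, so tracers added together may reach the plasma membrane at different times. Vesicles that form in the interval carry one colour and mimic sorting. Replication will only reproduce the effect.

Remedy: Load both dyes together on ice. Cold reversibly halts endocytosis while they diffuse through the wall. Adding either dye only at warming defeats the purpose.

1. At least a day beforehand, clear a window of chloroplasts by exposing a patch about 200 by 150 µm to intense blue light for three minutes.
2. Chill the cells for ten minutes in artificial fresh water.
3. Keep them on ice for 45 minutes in 2 mM Alexa 488 hydrazide plus 10 µM FM4-64. Alexa is barely visible at 0.5 mM, and 4 mM gives troublesome wall background.
4. Wash in ice-cold dye-free medium, initially for ten minutes. Image one cell immediately. Its wall may fluoresce, but its cytoplasm should have no puncta.
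5. Chase at room temperature for about 40 minutes.
6. Image the endoplasm through the window, scanning fast enough to keep moving particles aligned between channels.
7. For each cell, divide double-labelled puncta by all Alexa-positive puncta. Report Pearson's coefficient separately, since it can be modest even when nearly every punctum has both dyes.
8. Compare with warm loading at the same chase time.

If the green-only spots largely vanish, report a probable staining or detection effect. If they persist, extend cold loading until overlap plateaus and check detection limits before proposing separate routes. A shorter pulse is unlikely to help, because Alexa needs about ten minutes plus washing and the first vesicles go unseen.

The evidence for wall retention is thin, and some sorting remains possible. Longer exposure may itself contribute, which you can check with a 45-minute warm load.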